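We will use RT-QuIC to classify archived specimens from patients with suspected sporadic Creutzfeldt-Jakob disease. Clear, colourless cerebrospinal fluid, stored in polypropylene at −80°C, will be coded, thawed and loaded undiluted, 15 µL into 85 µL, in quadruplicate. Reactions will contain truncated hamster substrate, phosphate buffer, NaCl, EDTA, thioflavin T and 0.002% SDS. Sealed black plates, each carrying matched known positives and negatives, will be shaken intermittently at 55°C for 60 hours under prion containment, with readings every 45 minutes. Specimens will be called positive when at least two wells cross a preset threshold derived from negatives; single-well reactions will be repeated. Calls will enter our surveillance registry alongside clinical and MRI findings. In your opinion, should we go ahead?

The first consideration is whether these specimens resemble the material for which the reaction conditions were designed. Truncated hamster substrate, 0.002% SDS and shaking at 55°C are second-generation RT-QuIC conditions, intended for cerebrospinal fluid in sporadic Creutzfeldt-Jakob disease. Brain homogenate needs substantial dilution to relieve inhibition, but spinal fluid contains far less inhibitor and far less seed. Loading 15 µL undiluted is therefore appropriate, and dilution could cost sensitivity.

Blood contamination could suppress amplification and produce false negatives. Clear, colourless fluid makes substantial contamination or haemolysis unlikely. Loss of seed during archiving is another possibility, but prion seeding activity is robust at −80°C, and polypropylene is the usual container for limiting adsorption. Neither concern justifies additional processing.

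Heat and prolonged shaking can make the substrate aggregate spontaneously, creating false positives. Sixty hours is within the normal operating range, however, and matched negatives on each plate should expose an unstable substrate batch. The preset threshold, two-well requirement and repetition of single-well reactions guard against isolated events. Sealing limits evaporation and transfer between wells, while the known positives would reveal a general failure of amplification.

The remaining risk lies in interpretation. Some uncommon sporadic subtypes seed this reaction poorly, as do variant disease and certain inherited forms, so a negative result cannot exclude prion disease. That would matter more if the assay alone determined the diagnosis. Here the population has suspected sporadic disease, and the calls will sit alongside clinical and MRI findings, allowing a convincing case with a negative assay to remain visible.

The specimens, chemistry and intended use fit one another, and there is good reason for confidence that the risk of misclassification is no greater than usual for this assay. Go ahead as planned.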